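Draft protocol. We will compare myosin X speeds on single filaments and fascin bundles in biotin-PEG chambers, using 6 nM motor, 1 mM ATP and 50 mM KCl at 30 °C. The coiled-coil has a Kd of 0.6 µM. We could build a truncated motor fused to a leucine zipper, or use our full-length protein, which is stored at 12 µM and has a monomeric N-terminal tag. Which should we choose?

Comments. The case for engineering rests on a weak interaction being examined at a concentration far below that of storage. Yet an equilibrium calculation applies only after the old complexes have had time to break up. An assay begun sooner can draw on complexes that could scarcely form under its own conditions.

The native protein would end up about 2% dimeric, but leaves the tube about 85% dimeric. Dismissing it could cost you the very comparison you want, because some fusions move on bundles at half the native speed or less.

Choose the full-length protein. When loaded directly after dilution it yields enough runs with no cargo or zipper, and autoinhibition leaves a sufficient active population. The dimers probably dissociate slowly, but you will need to find the working window yourself.

1. Hold the stock at 12 µM until the tracks are in place.
2. Dilute to 6 nM and load at once, separately for every chamber.
3. Acquire at 5–10 frames per second, expecting about 660 nm/s on bundles and 310 nm/s on filaments.
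4. Follow run frequency per actin length in unbleached fields to see how long collection remains worthwhile.
5. If a forced dimer later proves necessary, put a flexible linker of about twenty residues between the complete antiparallel coiled-coil and the zipper, and validate its speed and steps against full-length protein on both tracks.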